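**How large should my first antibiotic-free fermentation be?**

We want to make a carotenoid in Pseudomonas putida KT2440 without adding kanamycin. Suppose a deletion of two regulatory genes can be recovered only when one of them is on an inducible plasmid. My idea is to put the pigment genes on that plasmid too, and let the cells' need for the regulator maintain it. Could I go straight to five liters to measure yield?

**Best answer:** First find out whether the finished strain needs that plasmid. If it doesn't, unpigmented cells could take over your fermenter. Vibrio cholerae O395 Δhnox ΔnosP is recovered only with plasmid-borne hnox, but grows almost like wild type after curing. That outcome isn't established for your Pseudomonas pair, so start with a small curing test.

Passage the mutant and a parent carrying the same plasmid for a few days without antibiotic or inducer. Replica plate about 100 colonies of each with and without kanamycin.

If sensitive mutant clones appear, sequence them and the uncured stock. The Vibrio strain carries an unintended nadC deletion, so extra changes deserve attention. For any you find, restore the gene, confirm expression and measure growth, and also delete it alone. Compare cured clones with wild type and both single mutants without either additive.

If only the parent loses the plasmid, or cured clones are very sick or rely on suppressors, move on to a flask-scale pigment run. If the verified null is healthy, choose another maintenance system before scaling up.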